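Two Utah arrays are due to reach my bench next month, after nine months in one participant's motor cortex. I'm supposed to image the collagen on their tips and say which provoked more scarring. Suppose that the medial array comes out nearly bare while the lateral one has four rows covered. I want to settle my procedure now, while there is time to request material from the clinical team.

Above all, I must compare the vessels over those four rows with a photograph of the same cortex before implantation. Explanted tips can carry the participant's original pia, whose collagen lights up under second-harmonic imaging just like scar collagen. More coverage on the lateral array would not by itself mean more fibrosis.

I'll request photographs of both sites and have the arrays delivered uncleaned. Each gets a side scan and a scan facing the tips, at 920 nm excitation and about 460 nm detection, with 10% tile overlap. I'll trace the vessels and overlay them with the grid. Coinciding routes would establish some pia, though scar could be there as well.

I also want spike amplitudes from the matched rows through their final recording. Big spikes would argue that those rows did penetrate. If they last until just before explantation, displacement at removal gains support. Otherwise I'll leave open whether the array had backed out.

For each array I'll report pia-containing coverage separately from collagen-rich coverage of undetermined origin, and I won't rank scarring on collagen alone.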